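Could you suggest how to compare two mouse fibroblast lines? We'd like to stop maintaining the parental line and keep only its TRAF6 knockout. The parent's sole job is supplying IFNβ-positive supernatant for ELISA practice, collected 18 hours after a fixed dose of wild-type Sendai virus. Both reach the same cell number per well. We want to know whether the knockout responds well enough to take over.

Poor growth is the obvious worry with a knockout, but your cell numbers match. More interesting is that you would judge a line by one response to one stimulus, which can conceal defects that other conditions expose. Wild-type Sendai does conceal TRAF6's contribution to interferon induction, possibly through viral antagonism.

That misleads only when someone extends the result to RIG-I signalling as a whole. You need just IFNβ in a tube, made under the very conditions you will test, so mutant strains and other signalling branches have no bearing on your decision.

Seed both lines equally, infect with your usual wild-type dose, and include mock wells. Collect at 18 hours, inactivate the virus as usual, and assay serial dilutions. If independent batches from the knockout give enough IFNβ for the practice plates, switch to it.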